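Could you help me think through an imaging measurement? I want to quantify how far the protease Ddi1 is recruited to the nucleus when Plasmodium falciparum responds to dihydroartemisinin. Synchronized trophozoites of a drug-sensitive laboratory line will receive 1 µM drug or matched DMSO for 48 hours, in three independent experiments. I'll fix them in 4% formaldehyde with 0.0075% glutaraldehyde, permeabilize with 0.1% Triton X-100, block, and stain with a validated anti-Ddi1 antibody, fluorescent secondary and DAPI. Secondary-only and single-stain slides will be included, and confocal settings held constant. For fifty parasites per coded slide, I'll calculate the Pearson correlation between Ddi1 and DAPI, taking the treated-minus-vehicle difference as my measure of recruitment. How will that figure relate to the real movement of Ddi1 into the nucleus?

I first need to picture what will be on the slides after 48 hours. A concentration of 1 µM dihydroartemisinin is hundreds of times the usual IC50 for a sensitive line, and trophozoites are highly susceptible. The drug decays in medium, but lethal damage takes only a few hours. I would therefore be imaging mostly shrunken, pyknotic remnants of long-dead parasites.

That matters for a Pearson correlation. When a parasite collapses to roughly a micrometre across, confocal microscopy barely separates cytoplasm from nucleus, so residual Ddi1 will overlap DAPI without any import. Protein loss or DNA degradation could instead lower the correlation. Either effect could easily exceed real recruitment, and the staining controls would reveal neither.

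Meanwhile, the vehicle parasites will have divided, reinvaded and reached roughly the trophozoite stage again. I would be subtracting healthy daughters from their dead parents' generation.

So I expect the figure to have no dependable relationship to Ddi1 movement. It will most likely be positive because of shrinkage, and would mainly report death. I would instead sample at about 1, 2 and 4 hours, adding a lower dose such as 50 to 100 nM, with stage-matched vehicle controls. I would check morphology and mitochondrial potential to find a window when the parasites are still intact, then measure nuclear-to-cytoplasmic Ddi1 intensity alongside parasite area. A cytosolic marker such as aldolase would show whether any enrichment is specific to Ddi1.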